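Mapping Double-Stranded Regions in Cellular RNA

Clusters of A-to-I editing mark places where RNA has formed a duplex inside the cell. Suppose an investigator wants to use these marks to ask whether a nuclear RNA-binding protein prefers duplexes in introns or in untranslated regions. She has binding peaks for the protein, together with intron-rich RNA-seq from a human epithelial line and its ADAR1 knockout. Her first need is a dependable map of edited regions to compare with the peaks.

The map depends most on the choice of negative control. Keeping only clusters that disappear without ADAR1 seems natural, but ADAR2 also edits repeats broadly. Even in non-neural cells it can sustain nearly half of clustered Alu editing. Since this residual is mainly intronic, subtraction would tilt the map toward untranslated regions and distort the protein's apparent preference.

First, sequence an ADAR1/ADAR2 double knockout alongside the other two genotypes.

Second, discover clusters in pooled wild-type replicates. Merge regions of the same mismatch type within 100 nucleotides and initially require five sites. Count both A-to-G and T-to-C when strand is ignored, and process C-to-T and G-to-A identically as noise controls. Real isolated sites need separate evaluation.

Third, compute E = G/(A+G) over reference adenosines in those same regions for every genotype. Poorly covered regions are unevaluable.

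Fourth, admit a cluster to the map when 1 − E(double)/E(wild type) is at least 0.85, regardless of the single knockout. Essentially unchanged clusters are false, and intermediate ones are ambiguous. Tune the thresholds so that control transitions make up only a few percent of retained clusters.

Fifth, estimate ADAR1 dependence as [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions. The remainder is what ADAR2 sustains alone, which may differ from its contribution when both enzymes are present.

Finally, call clusters independently in each knockout, since accepted clusters lack double knockout signal by construction. The excess of editing-type transitions over controls should vanish in the double knockout, and its size in the single knockout reveals the surviving editing. This check matters because the evidence is limited and laboratories differ. Mature mRNA, or cells with little ADAR2, may retain far less.

Where no double knockout is available, mark reproducibly reduced clusters as ADAR1-dependent. Leave persistent ones unresolved unless genomic variants or misalignment explain them, and state the map's precision as bounds.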